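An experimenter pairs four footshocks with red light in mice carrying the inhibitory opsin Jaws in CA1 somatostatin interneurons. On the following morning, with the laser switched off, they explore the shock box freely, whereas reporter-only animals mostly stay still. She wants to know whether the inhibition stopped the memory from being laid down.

Inhibiting interneurons releases pyramidal cells, which probably join the memory and may need the same release to reactivate. Thus both absent and hidden memories predict little laser-off freezing, but only hidden memory predicts pairing-dependent freezing under renewed inhibition.

It follows that she should repeat the training light: two minutes off, three on, two off. Context can enable or mask recovery, so she needs both the shock box and a novel box, counterbalanced and shock-free.

A reversible rise over baseline in either, exceeding reporter-only mice and Jaws mice shocked without light, indicates storage. Laboratories disagree on how widely this holds, so she must test it directly.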